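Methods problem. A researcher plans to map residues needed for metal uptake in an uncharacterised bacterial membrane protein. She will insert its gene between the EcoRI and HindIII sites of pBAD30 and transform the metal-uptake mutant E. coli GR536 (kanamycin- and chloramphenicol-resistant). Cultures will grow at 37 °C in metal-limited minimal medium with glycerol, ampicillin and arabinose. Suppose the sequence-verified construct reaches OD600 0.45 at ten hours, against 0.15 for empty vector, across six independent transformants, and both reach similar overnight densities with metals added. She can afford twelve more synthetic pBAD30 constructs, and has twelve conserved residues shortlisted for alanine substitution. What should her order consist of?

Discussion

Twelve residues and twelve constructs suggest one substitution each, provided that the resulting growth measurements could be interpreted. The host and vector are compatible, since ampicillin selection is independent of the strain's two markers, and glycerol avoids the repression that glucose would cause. Interpretation also requires that an inactive protein would give 0.15, and she has not shown that. Cloning both added a gene and disrupted the vector's cloning site. If the intact vector harms this host, any insert might reach 0.45, and all twelve residues would look dispensable. Similar overnight densities with metals do not exclude this, because cultures can catch up.

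No general principle predicts such harm, but it has been observed experimentally in this strain. GR536 harbours prophage ϕ80, and empty pBAD30 tends to provoke early lysis that an unrelated insert or a cloning-site deletion reduces. The evidence is limited and the mechanism unknown.

Her first order should be a single unrelated-insert control, with the other eleven slots held back. She should follow it alongside the plasmid-free host and both existing plasmids, with and without metals, taking readings about every six minutes to catch early dips. If only empty vector falters, the rescue is probably an artefact. The substitutions are worth buying once her gene beats the new control specifically when metal is scarce.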